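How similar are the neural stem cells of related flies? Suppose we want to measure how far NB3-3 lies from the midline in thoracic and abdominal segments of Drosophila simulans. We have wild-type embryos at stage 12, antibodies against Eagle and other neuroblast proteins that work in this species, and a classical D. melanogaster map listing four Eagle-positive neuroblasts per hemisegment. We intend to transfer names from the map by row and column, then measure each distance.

Consider how a cell acquires its column number. The observer counts outward from the midline, so an additional cell on the medial side raises the number of its neighbour by one and takes over the old number.

This happens in wild-type D. melanogaster at stage 12. The abdomen has the four Eagle-positive neuroblasts on the classical list, with NB3-3 third in row three. The thorax has five. Its extra cell is third in that row, and NB3-3 comes next. Naming by column therefore measures a different stem cell in each region and hides the very displacement you want to measure.

Position must then give way to markers, and the useful ones can be deduced by elimination. Eagle narrows the field but marks both neighbours. NB6-4 and NB7-3 can be recognised by their place at the rear. Of the remaining Eagle-positive neuroblasts, NB2-4 and the extra cell express Msh, whereas NB3-3 does not. Absence of Msh thus singles out NB3-3, and the two positive cells are distinguished by which side of it they occupy.

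That pattern is known from D. melanogaster, so let the following staining show whether D. simulans shares it.

1. Label Eagle, Msh and Deadpan together, with Deadpan separating neuroblasts from their offspring.
2. Count the Eagle-positive set in each hemisegment, looking for five in the thorax and four in the abdomen. Include abdominal NB6-4, although it is a glial precursor.
3. Put the rear pair aside and locate the remaining Msh-negative neuroblast.
4. Look for an Eagle-positive, Msh-positive neighbour immediately medial to it in the thorax only. The doubly positive cell on its lateral side corresponds to NB2-4.
5. Within one embryo, compare the map's choice for NB3-3 in T3 and A1. Msh in the T3 cell alone shows that the map pairs different cells.

Report the markers with each distance, and wherever this arrangement appears, measure from the midline to the Msh-negative cell.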